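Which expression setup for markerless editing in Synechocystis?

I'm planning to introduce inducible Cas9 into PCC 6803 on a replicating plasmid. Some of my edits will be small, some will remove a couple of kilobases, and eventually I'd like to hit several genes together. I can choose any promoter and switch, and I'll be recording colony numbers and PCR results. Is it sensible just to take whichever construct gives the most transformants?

No, because a construct can transform well and edit badly. Cas9 held down by a degradation tag does small jobs, but it can miss a 2 kb deletion and rarely edits any site when three are targeted. Most likely too little is present after induction.

Use untagged Cas9 driven by Ptrc, keeping the entire leader, plus riboswitch B. Carry it on RSF1010 with your repair template and a weakly expressed guide. Get transformants without inducer, spread fresh ones on 0.25 mM theophylline, and wait 10–14 days. Check green colonies by PCR for loss of the wild-type allele. Don't score by killing: at nblA, most cells survive and are fully edited.

Is that sure to work? Not for every edit. You can rely on it being more versatile than tagged Cas9 or the leakier riboswitch E* design, which does better on some deletions but transforms poorly with some guides. Still, a site may give nothing, 1 kb insertions are rare, and full triple edits remain few after a second induction. Build the riboswitch B version first and screen generously for the harder edits.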